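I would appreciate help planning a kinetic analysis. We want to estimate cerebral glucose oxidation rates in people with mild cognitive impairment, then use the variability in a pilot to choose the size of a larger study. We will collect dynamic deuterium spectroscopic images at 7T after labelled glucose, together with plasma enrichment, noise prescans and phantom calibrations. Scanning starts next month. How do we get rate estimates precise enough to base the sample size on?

Your rates and sample size will inherit the noise in the spectra, so begin by acquiring the pilot with the magnet room lighting off at the main breaker. Lighting can add noise to deuterium reception, and this reduces it. Ordinary switch-off probably leaves some, and fitting cannot recover the lost precision.

1. Get facilities to locate the breaker, list its loads and approve its use. Emergency lighting, oxygen monitoring, ventilation and the intercom must remain available.
2. Explain the darkness to each participant, making sure they understand, and close the RF door.
3. Turn the breaker off even in an already dark room, and confirm that you can still monitor them.
4. Keep it off through the prescans and the whole time series. Restore it before bringing them out.
5. Do the same for phantoms as a precaution, since quantification assumes comparable noise covariance.
6. Fit the concentration curves using plasma enrichment as the input, and use the between-person spread of rates in your power calculation.

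Is the breaker sure to tighten your estimates? No. The noise reduction is known from a single 7T room and head coil. Its cause, its reach to other rooms and its effect on concentrations are not established, so do not shrink your sample in anticipation.

You can test whether it lowers your own noise. Load a phantom, run your usual equipment, shut the RF door and hold gain and bandwidth constant. Without transmitting, interleave three deuterium noise recordings apiece with lights on, lights off and breaker off. Compare each channel's standard deviation and spectrum. A breaker advantage exceeding repeat scatter shows that it helps, though not why. If the two off conditions agree and are free of interference, the switch is sufficient. If interference appears everywhere, examine other equipment and the shielding.

Unless the switch passes that test, run both the pilot and the main study with the breaker off.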